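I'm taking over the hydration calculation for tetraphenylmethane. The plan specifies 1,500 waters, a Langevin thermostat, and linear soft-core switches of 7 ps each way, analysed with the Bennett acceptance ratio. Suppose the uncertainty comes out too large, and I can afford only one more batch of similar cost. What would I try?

This protocol asks for a wholesale repacking on a tight deadline. Whatever can't repack in time gets forced through later at a higher price, which makes the process irreversible. Here that means water squeezed belatedly from the phenyl groups, excessive insertion work and poor overlap between directions. An identical batch would buy little.

I'd change the path to enveloping distribution sampling, leaving the soft cores on. Negative s, its smoothness parameter, couples lagging configurations more strongly, so they empty the cavity earlier and waste less work.

My end-state runs can supply the mean μ and standard deviation σ of U_B − U_A, with A decoupled and B coupled. I'd sweep the offset linearly from μ_A to μ_B and pilot s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B), looking for lower dissipation. Then I'd run the batch, counting the sweep in the work and adding μ_B to the A-to-B estimate.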